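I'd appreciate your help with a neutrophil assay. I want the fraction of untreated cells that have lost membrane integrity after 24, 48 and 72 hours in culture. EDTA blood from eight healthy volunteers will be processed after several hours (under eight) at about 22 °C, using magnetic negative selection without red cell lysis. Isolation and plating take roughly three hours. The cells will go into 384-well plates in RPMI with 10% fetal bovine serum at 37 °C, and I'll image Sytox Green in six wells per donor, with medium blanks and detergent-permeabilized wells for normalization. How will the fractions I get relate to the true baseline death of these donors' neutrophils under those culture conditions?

Let's draw the timeline first. We have up to eight hours in blood, about three for isolation and plating, and then the culture clock starts. Could that head start age or activate the cells enough to matter? At 22 °C, neutrophils age much more slowly than at 37 °C, plasma supports them, and EDTA suppresses calcium-dependent activation and adhesion. Negative selection without lysis is also gentle. The hold might affect a sensitive activation assay, but we are measuring membrane failure a day or more later. We would need a shift of many hours to change the picture, and my rough expectation is a few at most, most visible where the curve is steepest.

Now we look at the signal. Residual red cells have no nuclei, so they contribute essentially nothing to either the sample or the detergent reference. Long-dead neutrophils can lose DNA or fragment, which could make the 72-hour value somewhat low. That would have to affect a large share of cells to distort the time course, and we can see in the images whether dead cells remain countable.

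We should therefore get fractions that reasonably approximate these donors' baseline loss of membrane integrity in this medium, rising from 24 to 72 hours, with no large bias from the blood hold. We should report time from plating and record each donor's holding time. These fractions will be lower than the fraction already apoptotic, especially at 24 hours, because early apoptotic cells still exclude Sytox, but membrane integrity is the endpoint you asked for.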